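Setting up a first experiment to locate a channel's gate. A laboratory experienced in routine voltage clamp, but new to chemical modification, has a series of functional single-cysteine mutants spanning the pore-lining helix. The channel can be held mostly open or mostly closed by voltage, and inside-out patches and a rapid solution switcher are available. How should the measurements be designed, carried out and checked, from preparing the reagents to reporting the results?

Measure each cysteine's modification rate in the open and closed states using intracellular MTSET. Positions beyond an intracellular gate should react orders of magnitude more slowly when closed, while those on its cytoplasmic side change little.

Store the powder desiccated at −20 °C. Make a 100 mM stock in ice-cold water daily and dilute immediately before use, because MTSET hydrolyses within minutes in buffer. First confirm that the background channel is insensitive, measure open probability at both voltages, and time solution exchange with a permeant ion switch.

Record a stable baseline, then alternate brief exposures in one state with washes and test pulses. Start around 10 to 100 µM for 100 to 500 ms, adjusting until the decay spans ten or more exposures. Fit current against cumulative exposure time. The rate constant is the reciprocal of the time constant multiplied by concentration, 1/(τ × concentration).

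Check rundown with reagent-free switches, proportionality to concentration in both states, persistence after washout and reversal by DTT. Rates can level off at millimolar concentrations, possibly because a slow conformational change limits cysteine exposure. If τ plotted against 1/concentration has a clearly positive intercept, dilute until rates scale with concentration before calculating rate constants or comparing states. Closed-state rates that track residual open probability reflect brief openings. If nothing happens while closed, apply reagent while open to exclude silent modification.

Plot both rates logarithmically against position, with errors from about five patches each, stating voltages and open probabilities and reporting unmeasurably slow rates as upper limits. Confirm the boundary with a smaller probe, such as silver in chloride-free solutions, since excluding MTSET does not prove ions are excluded.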